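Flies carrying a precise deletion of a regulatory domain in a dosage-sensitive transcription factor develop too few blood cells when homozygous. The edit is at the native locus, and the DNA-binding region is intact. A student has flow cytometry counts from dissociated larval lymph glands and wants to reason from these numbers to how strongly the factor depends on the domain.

Most people would compare homozygotes directly with wild type. However, output depends roughly on potency per molecule multiplied by abundance, so that comparison isolates potency only at equal abundance. Weakened self-repression can double or triple the protein, masking part of a visible defect.

It follows that you should cross in a null from the first generation, producing deletion-over-null larvae too. Stain stage-matched cells for an undeleted region, compute (mutant − null)/(wild type − null), and use the genotype scoring nearest one. The precedent is a lone mouse factor, so flies need this direct check.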